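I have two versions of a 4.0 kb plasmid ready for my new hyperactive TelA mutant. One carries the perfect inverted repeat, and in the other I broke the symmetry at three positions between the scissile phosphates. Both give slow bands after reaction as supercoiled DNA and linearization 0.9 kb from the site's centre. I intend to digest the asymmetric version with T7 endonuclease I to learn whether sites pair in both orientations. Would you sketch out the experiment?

Prepare for a gel dominated by 0.9 and 3.1 kb single arms, which cannot reveal orientation. At perfect repeats, hyperactive TelA junctions behave largely as though the nuclease severs all four strands. Your three changes do not guarantee an escape, because one such plasmid can yield either clear two-arm products or mostly single arms. The evidence is limited, and whether the mutant or the digest decides this is unknown.

First, make junctions from both plasmids with your mutant and purify each slow species separately. Digest them side by side under identical conditions, such as 3 units at 30 °C for 10 minutes.

Include each junction without nuclease, to detect arm-sized telomere resolution products, and each unreacted linear plasmid with nuclease, to detect cutting at the site.

Then look for two-arm products at 4.0, 1.8 and 6.2 kb. The last two show that like arms were joined. If single arms dominate and the controls are clean, you probably have real junctions, but missing 1.8 and 6.2 kb bands do not exclude an orientation. Lower the nuclease dose and sample several early times before drawing conclusions.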